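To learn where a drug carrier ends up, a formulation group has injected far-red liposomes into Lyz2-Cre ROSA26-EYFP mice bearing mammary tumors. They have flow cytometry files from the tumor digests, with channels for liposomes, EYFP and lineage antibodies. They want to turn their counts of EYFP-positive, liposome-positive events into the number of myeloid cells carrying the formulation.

A liposome-bearing cell is counted only if its reporter recombines and fluoresces detectably. Thus, observed count = true count × f, where f is the labeled fraction.

In tumors, f can fall far below healthy blood values, even with homozygous Cre. Expect roughly 0.2 for neutrophils and 0.5 for monocytes, macrophages and CBD11b-expressing dendritic cells (the CD11b+ subset), implying fivefold and twofold undercounts. Labeled cells may also be atypical, so count uptake within surface-marker gates.

Reports vary, so measure f against Cre-negative tumor-bearing controls. Include lung, expecting better neutrophil labeling and nearly complete alveolar macrophage labeling.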